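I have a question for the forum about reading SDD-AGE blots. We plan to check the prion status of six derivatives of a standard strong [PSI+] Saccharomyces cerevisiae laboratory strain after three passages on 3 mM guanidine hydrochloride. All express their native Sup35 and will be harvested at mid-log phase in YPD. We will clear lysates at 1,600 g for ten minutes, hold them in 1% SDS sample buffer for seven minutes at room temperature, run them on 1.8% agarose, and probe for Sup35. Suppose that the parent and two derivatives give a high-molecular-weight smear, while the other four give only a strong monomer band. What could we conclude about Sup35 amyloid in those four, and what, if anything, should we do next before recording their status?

The natural reading is that the four have been cured, so let's see whether we could lose the smear while keeping the prion.

Polymer size reflects a balance between growth and fragmentation by Hsp104. Guanidine inhibits fragmentation, so polymers initially get longer while the seeds are diluted by division. Could we be spinning out enlarged aggregates? The inhibition is reversible, and we are harvesting from growth in YPD, where surviving seeds should multiply and draw Sup35 back into ordinary polymers. A 1,600 g spin is also gentle, and pelleting most of the Sup35 would leave a faint lane, whereas we have a strong monomer band.

Could we have dissolved the polymers? Sup35 amyloid withstands 1% SDS at room temperature, and the parent keeps its smear under the same treatment. That smear, along with those of the two derivatives, also shows that extraction, transfer and detection of polymers worked. Loss of Sup35 expression is excluded by the monomer itself.

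Might we have a weak variant with more soluble protein? We started with a strong one, and even weak variants normally give a smear, typically of larger polymers, alongside the monomer. A rare prion-bearing cell could escape detection, but that limits any bulk assay and wouldn't change the status of the culture as a whole. Nor do the two positive derivatives undermine the others, since curing depends on dilution of seeds and need not be complete in every lineage.

We can therefore conclude that the four contain no detectable SDS-resistant Sup35 amyloid and, given the guanidine treatment, record them as cured, [psi-], with high confidence. We should expect them to stay that way, and we need no further experiment before recording it.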